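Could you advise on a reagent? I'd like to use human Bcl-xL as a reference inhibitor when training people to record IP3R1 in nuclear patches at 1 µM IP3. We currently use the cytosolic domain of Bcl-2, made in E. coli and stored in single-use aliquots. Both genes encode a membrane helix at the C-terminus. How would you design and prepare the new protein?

Reply: The choice that matters is how much of a membrane-bound molecule to keep. A tether can raise local concentration or set orientation, and an interaction may dwindle once it is cut. Think of the protease prostasin: in soluble form it stimulates its normal partner, but fails with a weakened mutant, which probably needs it in the same membrane. If you copied your Bcl-2 boundaries, your reference could fail too, and trainees would blame perfectly good recordings.

As far as the small body of evidence goes, purified Bcl-2 inhibits without its anchor but Bcl-xL doesn't. Make residues 1–233, with His6 at the N-terminus. Ask for an intact mass, because E. coli can remove the end without your gel or tag revealing it. Shortened protein still folds nicely, so also test function on dye-loaded liposomes: about 20 nM should halve the release caused by 100 nM Bax and 20 nM cBid. Then choose your training dose from recordings at 0.1, 0.3 and 1 µM.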